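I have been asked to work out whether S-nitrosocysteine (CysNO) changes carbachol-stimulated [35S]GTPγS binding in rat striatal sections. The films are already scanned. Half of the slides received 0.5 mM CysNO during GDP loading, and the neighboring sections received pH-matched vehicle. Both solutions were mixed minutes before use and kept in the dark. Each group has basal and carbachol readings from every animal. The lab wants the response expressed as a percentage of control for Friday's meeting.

Can I trust the denominator? I would worry if the control were old, decomposed CysNO, because that material can nearly abolish receptor-stimulated binding in brain sections and needs testing as a separate treatment. Here the control sections received newly mixed vehicle, and nothing was aged, so the ordinary comparison is right. For each animal I will calculate 100 × (CysNO carbachol − CysNO basal) / (vehicle carbachol − vehicle basal), then report the mean and its confidence interval. That gives the size of the effect, which is all they have asked for.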